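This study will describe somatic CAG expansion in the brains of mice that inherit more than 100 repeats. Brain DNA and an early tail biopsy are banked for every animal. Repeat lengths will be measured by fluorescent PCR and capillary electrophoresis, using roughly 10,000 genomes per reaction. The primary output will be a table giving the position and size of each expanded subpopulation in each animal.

A table built from one trace per animal could list chance bumps as subpopulations and would overstate their precision. Local peaks can shift between PCRs even at this input, possibly because few long templates amplify.

Every animal will therefore receive at least four independent PCRs, each run separately. Because evidence on this variability is limited, we will first pilot eight reactions on each of three samples. We will raise replication to n = (s/d)² where needed, with s the pilot standard deviation and d the target standard error. Reinjections will estimate instrument noise only.

Tail traces will define inherited length and baseline width. Brain traces will be normalized by area and fitted with Gaussians covering about 98% of the signal. Components will be matched within a tolerance well below their spacing.

Each table row will give mean position, height and area, their standard deviations, and the number of reactions detecting the peak. Peaks that are inconsistent or lost on averaging will be flagged. Animals with few stable peaks will be described by their averaged distribution and expanded fraction.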